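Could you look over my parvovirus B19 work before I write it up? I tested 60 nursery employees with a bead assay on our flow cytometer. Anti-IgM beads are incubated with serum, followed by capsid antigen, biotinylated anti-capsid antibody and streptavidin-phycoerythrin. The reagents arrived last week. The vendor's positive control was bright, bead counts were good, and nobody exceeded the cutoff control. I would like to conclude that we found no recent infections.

The usual practice is to accept the run because the vendor's control is bright, but that brightness may prove too little. If the control is biotinylated IgM, the beads capture it and streptavidin labels it without any help from capsid or anti-capsid antibody. Either could be useless, leaving infected employees dark. I don't know whether your vendor does this, so here is my plan.

First, stain the positive and cutoff controls with and without those two reagents. Fluorescence that survives their omission reveals the shortcut.

Second, test the new reagents on 8 to 10 characterized sera covering negative, weak and strong B19 IgM results, beside a working lot if you have one.

Third, and most important, repeat the employees with a negative serum and an independently confirmed, dependably weak B19 IgM serum in every batch. Count a batch's negatives only if that positive clears the cutoff.

If it doesn't, tell the vendor and use another validated assay. Leave your conclusion unwritten until you have runs that pass.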